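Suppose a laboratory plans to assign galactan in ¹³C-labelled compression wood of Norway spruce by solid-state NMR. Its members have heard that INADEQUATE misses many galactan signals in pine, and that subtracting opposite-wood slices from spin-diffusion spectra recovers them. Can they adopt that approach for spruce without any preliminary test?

They should check first. In severe compression wood of radiata pine plantlets, INADEQUATE distinguishes about two carbons in six, whereas 30 ms cross-polarisation (CP) proton-driven spin diffusion, with opposite-wood slices subtracted at 78.5 and 69.5 ppm, gives every shift, though no amounts. For spruce, this is only the best bet.

Compare 1D CP and direct-polarisation (DP, 2 s recycle) spectra of both tissues from one stem. These alone cannot identify galactan, but extra sharp DP lines near 78.5 and 74.5 ppm in compression wood favour trying DP INADEQUATE first. Otherwise, choose subtraction.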